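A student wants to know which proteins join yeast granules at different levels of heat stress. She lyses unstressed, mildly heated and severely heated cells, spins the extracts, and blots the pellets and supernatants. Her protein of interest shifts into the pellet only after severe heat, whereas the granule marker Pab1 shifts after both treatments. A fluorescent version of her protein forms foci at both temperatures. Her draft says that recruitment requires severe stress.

**1. Do her data support the draft?**

They do not. A native pellet contains only what stayed assembled through lysis. Severe heat makes sturdy granules, but associations formed under mild heat can come apart in the extract, so a difference in stability looks like a difference in recruitment. Her mild-heat foci are the warning. Pab1 offers no reassurance, because it can keep pelleting while another protein is lost.

**2. How should she repeat the experiment?**

She should crosslink cells after stress and before lysis. As soon as heating ends, she splits every culture, including the unstressed one, and fixes an aliquot for microscopy. One half is harvested immediately. The other receives 1% formaldehyde for 1 hour in ice water, then 0.1 M glycine, before harvesting and washing.

She lyses both with glass beads at 4°C in 50 mM Tris-HCl pH 7.6, 50 mM NaCl, 5 mM MgCl2, 0.1% NP-40, 1 mM β-mercaptoethanol and EDTA-free protease inhibitors. She clears at 2,000 × g, saves a total sample, and spins at 10,000 × g, running each spin for 10 minutes at 4°C. After reversing crosslinks in sample buffer at 95°C for 20 minutes, she blots both fractions and calculates pellet-to-supernatant ratios.

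**3. How should she interpret the new blots?**

Each ratio must be compared with that of identically processed unstressed cells, since fixation can trap proteins nonspecifically. If cytosolic Pyk1 pellets, she should reduce fixation and look for unbroken cells. Separately, 100 µg/ml cycloheximide added 10 minutes before stress should block granules that depend on polysome disassembly.

Native enrichment indicates a stable association, while foci with enrichment only after fixation suggest a labile one. Evidence for this recovery is limited, so she should treat the conditions as a starting point and check the blots against foci counts. Identifying the granule requires colocalization at each temperature.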